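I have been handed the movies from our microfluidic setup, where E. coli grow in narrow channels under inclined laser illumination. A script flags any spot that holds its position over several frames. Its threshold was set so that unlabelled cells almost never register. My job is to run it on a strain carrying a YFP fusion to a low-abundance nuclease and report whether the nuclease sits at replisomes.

That threshold only rejects autofluorescence and noise. Free YFP might pass it too, possibly in about 30% of cells. Reports vary, and our optics may do better, so I must measure this.

I will express YFP alone from the nuclease's own promoter and translation signals, check comparable brightness, and run the unchanged script. Only a reproducible excess over that strain suggests binding. To link it to replisomes, I also need it to fall in non-replicating cells. Tagged replisome subunits of known stoichiometry will show how few copies the script can detect.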